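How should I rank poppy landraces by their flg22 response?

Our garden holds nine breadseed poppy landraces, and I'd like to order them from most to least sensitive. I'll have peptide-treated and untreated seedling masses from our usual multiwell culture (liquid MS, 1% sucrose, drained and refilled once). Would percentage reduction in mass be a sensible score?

Best answer: The score is fine, but your culture routine would give a misleading ranking. Most responsive poppies show no clear reduction under it, and the occasional one responds erratically, which could pass for a real difference between landraces.

Use sucrose-free treatment medium and never drain or refill it. Together these changes reliably bring out a reduction of around 25%. Their separate contributions haven't been worked out.

Raise the seedlings for 2–5 days on solid MS containing vitamins and 1% sucrose, with 16 hours of light at 23–25 °C. Then give them 5–7 days in 24-well plates, in 500 µL per well of MS with vitamins and no sucrose, adding 5 µM flg22 or water. With at least eight seedlings per treatment, calculate 100 × (1 − mean treated mass / mean water mass) for each landrace.

A landrace scoring near zero counts as insensitive only if active peptide also produces no reactive oxygen burst, for example with luminol on adult leaf discs. Repeat the experiment independently, and rank on the differences that hold up.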